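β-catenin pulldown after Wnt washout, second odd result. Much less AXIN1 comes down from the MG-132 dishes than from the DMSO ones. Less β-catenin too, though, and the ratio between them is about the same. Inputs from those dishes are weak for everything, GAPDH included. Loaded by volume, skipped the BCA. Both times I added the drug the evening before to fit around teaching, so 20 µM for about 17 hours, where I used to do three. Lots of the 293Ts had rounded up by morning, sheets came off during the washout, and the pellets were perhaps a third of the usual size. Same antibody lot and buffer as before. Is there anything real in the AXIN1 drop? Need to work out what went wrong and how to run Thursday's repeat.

There's no sign of a real AXIN1 effect. It fell in step with β-catenin, and the weak GAPDH and small pellets say you simply had less lysate. Seventeen hours of 20 µM MG-132 almost certainly poisoned the cells, which then came off in the washout. I wouldn't use either run to judge binding.

On Thursday, go back to three hours at 20 µM with matched DMSO, and keep the drug in the washes and chase medium because it's reversible. If teaching clashes, ask someone to dose for you or start afterwards. Use cells at 70 to 80% confluence, ideally on poly-D-lysine, and add warm washes gently down the dish wall.

Check that the monolayers look alike before lysis, run the BCA and put equal protein into each IP, around 0.5 to 1 mg in the same volume. Save 5% as input and quantify AXIN1 relative to recovered β-catenin. GAPDH should be even, and a stronger ubiquitin smear or phospho-β-catenin signal will confirm that the drug worked.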